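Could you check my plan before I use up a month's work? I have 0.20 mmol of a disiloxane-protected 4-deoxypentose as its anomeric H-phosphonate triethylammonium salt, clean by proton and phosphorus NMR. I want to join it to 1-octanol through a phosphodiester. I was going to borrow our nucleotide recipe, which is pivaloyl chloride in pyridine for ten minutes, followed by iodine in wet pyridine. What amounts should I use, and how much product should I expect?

The diester forms because pivaloyl chloride activates phosphorus for attack by the alcohol, after which iodine oxidises the new linkage. On your reactive sugar, activation also creates a good leaving group at the anomeric carbon. Pyridine, present in huge excess, can displace it and give an N-glycosyl pyridinium salt as a major by-product.

Use 2,6-lutidine, whose methyl groups hinder that attack. Either stage could cause displacement, so keep pyridine out of the iodine solution too.

1. Co-evaporate your salt with toluene and leave it under vacuum overnight.
2. Dissolve it in 2–4.8 mL of dry lutidine, add 0.8–1.0 mmol of octanol and stir for ten minutes.
3. Add 0.90 mmol of pivaloyl chloride dropwise at room temperature.
4. Allow about 22 hours, following aliquots by ³¹P NMR. Ten minutes will be far too short. Stop when coupling is complete, because further standing opens the disiloxane.
5. Cool to 0 °C, add 0.30 mmol of iodine in 2 mL of 50:1 lutidine/water and stir for one hour.
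6. Quench with thiosulfate in triethylammonium bicarbonate buffer and extract with chloroform.
7. Purify on silica with 0–10% methanol in chloroform containing 1% triethylamine, repeating if necessary. Wash with the buffer to obtain the stable triethylammonium salt.

In CDCl₃, look for phosphorus near −2 ppm and an anomeric proton still coupled to it by 6–7.5 Hz. Signals near −5 and −9 ppm indicate the pivaloyl phosphonate and pivaloyl phosphate, respectively. If they are large, try five equivalents of alcohol, 2.5 of pivaloyl chloride and less solvent.

Plan on about 40% yield, or 0.08 mmol. That estimate rests on a single protected sugar, and the gain over pyridine has not been quantified, so try a small portion of your material first.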